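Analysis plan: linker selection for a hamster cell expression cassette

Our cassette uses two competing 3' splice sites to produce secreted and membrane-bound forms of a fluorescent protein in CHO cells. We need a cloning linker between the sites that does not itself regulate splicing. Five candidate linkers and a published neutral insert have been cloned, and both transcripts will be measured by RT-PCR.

Matching the published insert will not qualify a linker, because that insert may contain an intronic element that suppresses the proximal site. We will screen all inserts and junctions against conserved intronic and exonic motifs. Since screens miss some activity and effects vary by cell type, six to nine unrelated, length-matched controls will be transfected in triplicate. Their mean distal / (distal + proximal) will define the baseline, excluding, with disclosure, only controls whose motif match predicts their observed shift. Linkers will be judged against that mean and the spread among controls.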